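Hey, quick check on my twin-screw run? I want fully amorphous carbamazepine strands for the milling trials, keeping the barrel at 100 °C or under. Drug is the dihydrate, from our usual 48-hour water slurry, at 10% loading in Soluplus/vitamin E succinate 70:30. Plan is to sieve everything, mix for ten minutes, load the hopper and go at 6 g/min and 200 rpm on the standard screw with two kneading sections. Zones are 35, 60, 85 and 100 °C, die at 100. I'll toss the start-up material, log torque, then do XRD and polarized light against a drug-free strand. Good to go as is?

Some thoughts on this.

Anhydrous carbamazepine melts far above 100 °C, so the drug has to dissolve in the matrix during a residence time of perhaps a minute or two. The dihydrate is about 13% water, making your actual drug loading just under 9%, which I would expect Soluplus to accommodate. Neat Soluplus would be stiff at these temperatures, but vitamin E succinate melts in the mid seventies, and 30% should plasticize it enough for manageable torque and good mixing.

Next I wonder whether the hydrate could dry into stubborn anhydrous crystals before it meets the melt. Losing water disrupts the lattice, and that disordered state is the reason to use a hydrate. Loading a single blend quietly assumes that this state will last until the matrix flows. Yet water starts leaving by your 60 °C zone, and the matrix is only beginning to melt in the 85 °C zone.

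Logic shows the gap, but the outcome is known only from experiment, and the evidence is limited: the drug recrystallizes at about 85 to 90 °C, before the polymer can absorb it. Preblending the dihydrate appears to gain nothing over anhydrous drug, so I would expect residual crystals.

I would not run it as is. Feed the Soluplus and succinate alone, melt them through two kneading blocks, and cool the melt before the drug enters. Working settings are 140 °C upstream and about 60 °C from drug port to die, at your 6 g/min and 200 rpm. Add fully hydrated dihydrate from a second feeder just ahead of a 90° kneading block, so that it is dispersed as it dehydrates.

Only the carrier sees 140 °C. If your limit must cover the whole barrel, premelting at 100 °C is unproven, so first check that your blank melts uniformly. Should polarized light still show crystals, use earlier, stronger mixing before reaching for more heat.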